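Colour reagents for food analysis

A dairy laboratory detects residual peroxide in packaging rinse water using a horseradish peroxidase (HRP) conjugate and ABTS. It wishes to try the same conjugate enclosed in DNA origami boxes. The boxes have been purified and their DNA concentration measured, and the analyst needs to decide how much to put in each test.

The concentration describes DNA and leaves catalytic activity unknown. Well-loaded closed cages can raise HRP turnover about 9–10-fold (ABTS, pH 7.5). Yet open tubes with four capture strands and unknown occupancy can be fivefold slower per mole with o-phenylenediamine at pH 5, and slower still with tetramethylbenzidine. Evidence across laboratories is mixed and the cause untested, so assume neither. Assay a dilution series of boxes beside free conjugate in the actual test mixture. Divide each blank-corrected initial rate by its molar concentration, then divide the usual enzyme concentration by the box-to-conjugate ratio.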